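With about nineteen copies of a small chemical attached, egg albumin grips B cells that recognise the chemical so well that they crowd out nearly all competitors. Deleting a gene that restrains their dominance then changes little, although lighter coating reveals its effect. A reading with no room to move can conceal a real biological difference.

**Worked case: judging a rescue**

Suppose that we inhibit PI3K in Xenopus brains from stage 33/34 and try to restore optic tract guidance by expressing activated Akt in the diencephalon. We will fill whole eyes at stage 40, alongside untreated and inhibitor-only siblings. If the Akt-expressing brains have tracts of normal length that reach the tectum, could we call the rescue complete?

Full recovery is being judged by an outcome that limited function can deliver, and such outcomes level off long before repair is finished. Length, like B cell dominance, has hit its limit as soon as some axons arrive. We would probably overstate the rescue, and even inhibitor-only brains might pass.

No equivalent of lighter coating is needed, since the missing information is in the images. PI3K inhibition leaves many axons at the mid-diencephalic turn while others continue normally. In all three groups, therefore, measure blind the greatest width after the turn and divide it by the width at the turn. Expect roughly 1 without treatment and about half with inhibitor. Claim rescue only as far as the ratio returns towards the untreated value, after checking that loose bundling has not inflated the distal width.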